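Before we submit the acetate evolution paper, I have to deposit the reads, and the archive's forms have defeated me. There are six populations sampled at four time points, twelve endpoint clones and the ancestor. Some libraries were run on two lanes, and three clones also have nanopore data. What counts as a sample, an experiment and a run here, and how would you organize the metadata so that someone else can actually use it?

A sample is the biological material, an experiment is one library on one platform, and a run holds its read files. You have 37 samples under one project: 24 population samples, twelve clones and the ancestor.

Assuming one short-read library each, you have 40 experiments, including three nanopore experiments attached to the existing clone samples. A library sequenced on two lanes gets two runs, with paired files kept together.

Use names like P3_gen500_pop and P3_gen500_cloneA, matching the paper. Add population, generation, sample type, parent sample and medium as attributes, which also stops NCBI rejecting samples as identical. Include a supplementary table linking these to files, accessions and the reference genome.

Register the project, then samples, then reads, and request a hold until publication.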